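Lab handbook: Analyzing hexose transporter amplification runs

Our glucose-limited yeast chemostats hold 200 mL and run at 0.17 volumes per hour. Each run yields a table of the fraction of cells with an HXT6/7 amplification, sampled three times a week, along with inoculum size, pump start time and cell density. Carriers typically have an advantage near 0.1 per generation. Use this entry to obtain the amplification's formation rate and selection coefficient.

Take the rate from an explicit chemostat model. At our selection strength, Wright–Fisher gives the right selection coefficient, s, but a rate about three to five times too high, with credible regions that exclude the truth. Matching effective population size does not prevent this.

1. Represent the ancestor, the amplification and other beneficial mutants, because all compete for glucose. Use gᵢ = rᵢS/(S + k) for growth, dxᵢ/dt = xᵢ(gᵢ − D) for density and dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y for vessel glucose. The constants are maximum growth rate r, half-saturation k, dilution rate D, feed glucose S₀ and yield Y. Define s = ln(2) × (r_variant/r_ancestor − 1).

2. Begin at inoculation and draw Poisson counts of divisions, washouts and mutations over short intervals. Align generation zero with the run sheet, allowing ln(2)/D, about 4.1 hours, per generation. Timing mistakes otherwise end up in the rate.

3. Generate 10,000–100,000 simulations from wide log-uniform priors and train a neural posterior estimator, preferably a spline flow. Retrain on fresh sets to reveal instability.

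4. Analyze each vessel alone, since sweeps differ. If later rises and falls distort the early fit, retain just the initial sweep. Try other rates and effects for competing mutations, since these are assumptions.

5. Before accepting any Wright–Fisher rate, fit both models to chemostat simulations with known values near your estimates. Log the estimated-to-true rate ratio and how often intervals contain the truth. Close fits, competition assays and testing Wright–Fisher on its own simulations all miss the bias.

6. Report the chemostat rate, noting that it lacks direct confirmation, or divide the Wright–Fisher rate by your logged ratio. As a last resort near s = 0.1, divide the estimate by four, its lower bound by five and its upper bound by three. Mark this as approximate, because evidence for the factor is narrow. Repeat step 5 whenever selection strength or culture conditions change.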